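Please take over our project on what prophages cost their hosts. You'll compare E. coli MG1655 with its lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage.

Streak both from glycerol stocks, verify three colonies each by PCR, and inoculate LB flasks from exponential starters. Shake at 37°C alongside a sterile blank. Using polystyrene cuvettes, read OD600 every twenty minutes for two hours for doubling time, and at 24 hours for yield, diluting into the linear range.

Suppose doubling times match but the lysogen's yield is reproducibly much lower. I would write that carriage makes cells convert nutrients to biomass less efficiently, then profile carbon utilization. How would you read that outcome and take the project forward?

OD600 measures light scattered by whatever is suspended at that moment. A low reading at 24 hours could mean that less biomass was made, that it was made and then lost, or that the same mass scatters differently. Your schedule leaves about 22 unobserved hours in which those histories diverge.

Loss is a particular concern with this lysogen. Deleting the toxin genes should leave induction and lysis intact, and Stx2 prophages can induce spontaneously. If induction rises as the culture becomes dense or stressed, cells could grow normally, convert nutrients just as efficiently, and then burst. Matching early doubling times argues against heavy lysis only during those first two hours. Immunity to superinfection does not protect a cell from its own prophage, and PCR confirms carriage without showing that it stays dormant.

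Altered scattering is also plausible. Clumping, filamentation or a different stationary-phase cell size can change OD per unit mass, and dilution into the linear range does not correct for these. It does deal with instrument nonlinearity, while the blank covers medium background and three colonies make a single odd clone unlikely.

Carbon profiling would not settle the matter. Whether read by turbidity or dye reduction, wells containing lysing cells could look like poor substrate use and appear to confirm the mistaken explanation.

I would report a lower 24-hour OD and hold the efficiency claim and carbon profiling until two checks are done. First, follow both strains through the whole growth curve, measuring DNase-resistant phage DNA in the supernatant by qPCR, since Stx phages can plaque poorly. A stall or fall in OD with a surge of phage would point to lysis. Second, check the final OD against washed dry mass, looking at the same samples under the microscope for clumps and ghosts. Lower mass with little lysis would justify the metabolic work. I am confident that OD alone cannot support the claim, though only moderately sure that lysis is the cause.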